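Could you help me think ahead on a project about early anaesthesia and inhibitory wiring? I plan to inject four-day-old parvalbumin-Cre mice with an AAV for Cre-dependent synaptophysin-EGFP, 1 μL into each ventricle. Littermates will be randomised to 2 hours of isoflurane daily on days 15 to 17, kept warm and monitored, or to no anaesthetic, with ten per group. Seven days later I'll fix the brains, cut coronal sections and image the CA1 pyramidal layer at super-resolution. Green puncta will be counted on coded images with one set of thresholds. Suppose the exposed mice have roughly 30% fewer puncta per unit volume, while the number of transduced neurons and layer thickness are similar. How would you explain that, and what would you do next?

Synaptophysin-EGFP collects in presynaptic vesicle clusters, so green puncta in the CA1 pyramidal layer mainly represent boutons of parvalbumin basket and axo-axonic cells. Similar numbers of transduced neurons argue against cell loss or unequal infection, and similar layer thickness argues against dilution by a larger tissue volume.

The main alternative is that boutons remain but become too dim to count. Parvalbumin, and therefore Cre, switches on around the second postnatal week, so anaesthesia could delay labelling. However, recombination is irreversible, after which expression depends on the viral promoter, and there is a week for the reporter to accumulate. Losing 30% of puncta would require substantial dimming or many boutons lying near threshold. That is less likely with matched labelled cell numbers, and can be checked from punctum intensities and a range of thresholds in the existing images.

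A second possibility is that separation or physiological disturbance, rather than isoflurane, causes the change. Three short absences in warmed, monitored pups of this age are unlikely to produce a lasting deficit that large.

The likeliest explanation is therefore that repeated isoflurane leaves parvalbumin interneurons with fewer boutons in the pyramidal layer, through reduced formation, increased elimination or reduced axonal branching while perisomatic inhibition is maturing. The next step is to stain spare sections for synaptotagmin-2 and gephyrin, counting apposed pairs per pyramidal soma to confirm synapse loss independently of the reporter. Measuring boutons per length of labelled axon would distinguish sparser boutons from smaller arbors. Recordings from pyramidal cells should then test for less frequent miniature inhibitory currents and weaker responses to optogenetic stimulation of parvalbumin cells. Finally, samples taken just before and after exposure and in adulthood, including a separated, carrier-gas control, would help distinguish loss from delayed development and show whether the deficit persists.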